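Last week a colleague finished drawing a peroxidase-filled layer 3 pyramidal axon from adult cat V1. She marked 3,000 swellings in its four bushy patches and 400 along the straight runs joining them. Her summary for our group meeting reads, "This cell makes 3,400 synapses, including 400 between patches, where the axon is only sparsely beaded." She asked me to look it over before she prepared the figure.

The patch estimate can stand, but the 400 is probably about 1.8 times too high. Her count captures the scarcity of swellings on the straight runs and misses that each is also less likely to be a synapse. Roughly half are nonsynaptic, holding mitochondria but no vesicles.

I recommended multiplying each count by its own synaptic fraction. The patches give 3,000 × 1 = 3,000, and the runs, myelinated or not, give 400 × 0.55 = 220. Fractions of 0.4 to 0.7 put the latter at 160 to 280. Her total slips only to about 3,220, so the statement needing real revision is the one about contacts between patches. She should not describe those contacts as weaker.

The legend should give swelling sizes and her counting threshold, which probably affects the fraction. Because the factor is thinly supported, even that range may be too narrow. She could test it by following swellings of all sizes from both compartments in several cells through serial electron microscopy, keeping nonsynaptic ones in the denominator.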